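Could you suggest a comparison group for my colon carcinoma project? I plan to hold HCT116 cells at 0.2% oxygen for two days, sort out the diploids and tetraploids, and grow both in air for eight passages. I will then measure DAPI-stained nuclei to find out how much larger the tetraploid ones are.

Sort diploids from a flask that was never hypoxic, passage them in step, and make them your reference. In one Ewing sarcoma line, diploids sorted after severe hypoxia look normal initially but have tetraploid-like nuclei after 6–10 passages, for unknown reasons. Unexposed diploids stay unchanged. A sibling comparison would conceal that enlargement, so check whether HCT116 does likewise. Image every fraction after sorting and at passage eight, confirming that your reference holds steady. If only the exposed diploids have enlarged, measure their DNA content and drop them as a diploid control.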